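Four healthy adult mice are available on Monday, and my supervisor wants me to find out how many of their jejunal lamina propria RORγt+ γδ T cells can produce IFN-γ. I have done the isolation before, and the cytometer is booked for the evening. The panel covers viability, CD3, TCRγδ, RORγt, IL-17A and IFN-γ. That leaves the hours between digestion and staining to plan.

I need six and a half hours at 37°C, because without priming these cells will look like nonproducers. The first 3 hours are for mouse IL-23 alone, at 40 ng/mL. For the remaining 3.5, I add 50 ng/mL PMA, 750 ng/mL ionomycin and monensin (1 µL/mL GolgiStop).

IL-12 is tempting, but it would lower my count, largely at the expense of cells making IL-17A and IFN-γ together. That difference has had little testing, so a spare well gets 20 ng/mL IL-12 instead. I will total single and double producers and deduct the monensin-only percentage.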